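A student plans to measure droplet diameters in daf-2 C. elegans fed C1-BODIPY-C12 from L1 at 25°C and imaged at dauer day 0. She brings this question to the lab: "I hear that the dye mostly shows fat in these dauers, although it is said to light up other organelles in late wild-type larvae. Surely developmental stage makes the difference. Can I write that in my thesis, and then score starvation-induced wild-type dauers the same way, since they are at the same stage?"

In your day 0 daf-2 dauers, the bright structures are predominantly lipid droplets, and you can write that without qualification. You may offer stage as a possible explanation, but you cannot state it as the cause or rely on it for other dauers. The animals you are contrasting can also differ in genotype and protocol, and either could be responsible. The reported bright labelling of gut granules in late wild-type larvae is itself less certain.

1. Put synchronized daf-2 L1s on dye plates at 25°C. The label must go in during development because dauers do not feed.

2. Image every group 48 hours later. Droplets are largest at about 32 hours and then shrink, so uneven timing can imitate a biological difference.

3. Measure the bright structures as droplets. Excluding them as gut granules would throw away real fat stores. Their pattern is similar in daf-2; glo-4, which lacks those granules, and most of the droplet protein CGI-58::GFP lies close to labelled structures.

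4. Word the thesis to fit what is known. For example, write: "The dye predominantly labels lipid droplets in newly formed daf-2 dauers under these conditions. The contrast with late wild-type larvae may reflect stage, genotype or protocol."

5. Give the starved wild-type dauers their own control, because the assignment is unproven in them. Supply dye while they are still feeding, and prepare glo-4 dauers in the same way. Image both at the same dauer age with identical settings.

6. Compare the two patterns. Persistence in glo-4 means that gut granules contribute little, so keep the bright objects. If those objects disappear, treat them as granules. Siblings fixed for Oil Red O offer a quicker but less direct comparison of size and distribution.

Score the daf-2 dauers now, and score the starved dauers once their glo-4 comparison is in hand.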